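Things that are nominally switched off often keep enough activity to shape a result.

Neuroscientists use a genetically gated receptor to admit a circuit tracer only to chosen neurons. A little receptor probably gets made in neighbouring cells too, which take up the tracer directly and are miscounted as connected partners of the chosen ones.

Speech researchers set software to erase the natural variation in vowels that speakers hear through headphones. Much of it can remain, probably through tracking and filtering errors, so speakers who go on correcting themselves seem not to need hearing. Both fields risk trusting a zero that nobody has measured.

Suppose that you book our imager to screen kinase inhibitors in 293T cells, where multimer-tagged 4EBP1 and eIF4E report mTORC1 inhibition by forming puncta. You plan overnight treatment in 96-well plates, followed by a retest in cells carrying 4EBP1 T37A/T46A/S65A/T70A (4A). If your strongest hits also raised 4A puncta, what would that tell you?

Your retest treats a disabled pathway as an absent one, so any signal still passing through it gets credited to another source. Like the gated receptor or the flattened vowel, 4A may be only partly shut, and true hits would then look independent of mTORC1.

Keep those hits. The 4A reporter can gain puncta under mTORC1 inhibition, probably because other sites remain regulated. Unlike tracing background, this shouldn't be subtracted, since it is the very effect you are seeking.

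Experience varies between labs, so we ask you to test 4A with vehicle and Torin1, starting at 50 nM for twelve hours. Settle the dose on wild type, as 293T cells are relatively insensitive. If 4A responds, substitute 4EBP1 with alanine at every serine and threonine, and confirm that it stays equally high. Use the nonbinding Y54A/L59A mutant to look for aggregation, and judge hits by endogenous phospho-S6K and phospho-4EBP1 blots.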